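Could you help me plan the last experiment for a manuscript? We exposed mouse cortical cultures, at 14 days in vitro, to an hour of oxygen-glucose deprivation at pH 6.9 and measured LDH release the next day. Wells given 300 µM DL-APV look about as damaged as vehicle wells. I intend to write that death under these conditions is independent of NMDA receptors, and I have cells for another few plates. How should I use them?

Repeat the experiment with 50 µM pure D-AP5 versus vehicle, each with and without 100 ng/mL psalmotoxin-1 to inhibit the acid-sensing channel ASIC1a.

Half of your APV is the L-isomer, which potentiates ASIC1a in mild acid, as glutamate itself does. That could offset the benefit of blocking NMDA receptors. Such cancellation has not been shown directly, so add wells with 150 µM L-AP5, the amount your racemate supplied.

Keep the ASIC arms even after switching isomers. Glutamate receptor blockers with no direct effect on the channel can, in combination, raise extracellular glutamate severalfold during deprivation and increase ASIC-dependent death. Assay glutamate in each group's medium at the end of the hour. Match pH within 0.02 units after all additions, and do not substitute CGS19755, which also blocks glutamate's potentiation of ASIC1a.

If D-AP5 protects by itself, NMDA receptors contribute. If it adds protection only when ASIC1a is inhibited, their contribution was probably masked. For now, write only that DL-APV did not protect.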